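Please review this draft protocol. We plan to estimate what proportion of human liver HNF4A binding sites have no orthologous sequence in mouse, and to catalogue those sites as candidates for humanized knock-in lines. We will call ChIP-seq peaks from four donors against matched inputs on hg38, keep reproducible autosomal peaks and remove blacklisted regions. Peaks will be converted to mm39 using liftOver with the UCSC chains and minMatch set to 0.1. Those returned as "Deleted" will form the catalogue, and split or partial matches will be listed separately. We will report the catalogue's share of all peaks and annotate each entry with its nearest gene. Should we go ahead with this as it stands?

Let's work backwards from the claim, which is that each catalogued site has no orthologous sequence in mouse. Four donors, matched inputs and blacklist removal give us credible peaks, and restricting to autosomes avoids sex chromosome complications. A minMatch of 0.1 is permissive, and listing split and partial matches separately keeps those ambiguous cases out. Nearest-gene annotation is crude, but it does not affect the proportion.

That leaves the meaning of "Deleted". It tells us that the interval has no usable alignment in the chain file. We would get that result for a primate insertion or a true deletion in the mouse lineage, both of which we want. We would also get it for sequence that both species inherited but that has diverged too far for the pairwise aligner to recognize, or whose alignment was dropped when the chains were filtered. Lowering minMatch cannot recover an alignment that is absent from the file.

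Could that class be negligible? Human and mouse differ by roughly half a substitution per neutral site, with many small indels, and liver enhancers evolve quickly. A few hundred bases can preserve a short HNF4A motif while losing most detectable similarity around it. We are therefore working where alignment failure is plausible, and nothing in the protocol distinguishes it from absence. The error would inflate our proportion and could lead us to build a knock-in beside an existing, possibly functional, mouse orthologue.

We should not go ahead as it stands. We should treat "Deleted" peaks as unaligned candidates and reassess them in a multispecies alignment, using intermediate genomes and mapped flanks to recover hidden orthologues. Only sites with positive evidence of insertion or deletion, such as a primate-specific transposon with adjoining flanks in mouse, should enter the catalogue. We should report the remainder as unresolved, so that the proportion is given as a range.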